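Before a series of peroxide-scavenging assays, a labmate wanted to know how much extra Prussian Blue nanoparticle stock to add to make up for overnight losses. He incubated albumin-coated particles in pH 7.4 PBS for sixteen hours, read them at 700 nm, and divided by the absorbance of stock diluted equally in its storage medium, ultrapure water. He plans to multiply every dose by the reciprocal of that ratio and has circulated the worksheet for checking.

The numerator was measured at pH 7.4, but the denominator was measured in water. Prussian Blue's spectrum responds to that difference within seconds: the peak moves roughly 20 nm toward the blue and drops by about a fifth. This is a reversible equilibrium, probably involving deprotonation of water bound to surface iron, and the particles are still there. The worksheet replaces material that was never lost, so the doses would come out around a quarter too high.

He should repeat the incubation with a proper starting point. After blanking on PBS at the incubation temperature, he should mix stock into that PBS and read each replicate within sixty seconds. Sixteen hours later, he should reread it at the same wavelength and verify the pH. The multiplier is then:

Dose factor = A(PBS, freshly mixed) / A(PBS, 16 h)

He should work near the intended particle concentration, since heavy dilution may alter the decay rate. Adjusting the old ratio by an assumed 20% would be unreliable, because his formulation's step may differ. The factor estimates intact material, so scavenging activity needs its own check.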